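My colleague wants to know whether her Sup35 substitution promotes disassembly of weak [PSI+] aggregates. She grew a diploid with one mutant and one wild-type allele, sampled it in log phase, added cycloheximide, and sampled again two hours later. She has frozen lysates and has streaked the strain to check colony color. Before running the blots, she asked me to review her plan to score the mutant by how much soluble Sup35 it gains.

Most people would start by looking for that gain, but in weak [PSI+] it can miss a working mutant. Aggregates keep recruiting Sup35 after translation stops, so soluble protein normally declines. Enhanced disassembly may do no more than abolish the decline, and her single strain cannot reveal that.

She should repeat the experiment alongside a diploid with two wild-type alleles, matched for variant and total Sup35, using at least five cultures each. After the first sample, she should split every culture between cycloheximide with and without 3 mM guanidine hydrochloride, then resample at about 100 minutes, guided by a wild-type pilot. Gel entry after 2% SDS at 53°C gives the soluble signal, from which she calculates after/before.

The mutant's ratio must significantly exceed wild type's, even if it never passes 1. It must also drop significantly when guanidine inhibits Hsp104, which argues against simple failure to incorporate.

Unchanged colony color would not overturn this indirect evidence of release. A negative result calls for a higher mutant dose before she gives up.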